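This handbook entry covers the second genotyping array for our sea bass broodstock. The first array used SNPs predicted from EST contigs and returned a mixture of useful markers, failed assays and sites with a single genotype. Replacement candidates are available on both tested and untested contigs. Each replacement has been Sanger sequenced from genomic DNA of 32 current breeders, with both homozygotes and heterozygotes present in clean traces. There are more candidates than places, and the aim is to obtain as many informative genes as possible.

Rank these candidates by design score and gene coverage in the ordinary way.

A contig's history matters when its next SNP is supported only by the transcript alignment. An earlier monomorphic result then warns that the same bad reads or rare haplotype may have produced both predictions, and such contigs belong last. Here, every replacement has already shown all three genotypes in genomic DNA from the target stock. Its variation no longer depends on those reads, so there is no reason to demote it.

1. **Pool all replacements for genes that still need a marker.** Include contigs that previously gave a single genotype on equal terms, because their new sites are as well established as any others.
2. **Prepare flanking sequence from the genomic traces.** Mark neighbouring variants and any intron boundaries, since a real SNP can still be lost to a poorly placed oligo.
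3. **Submit the sequences for design scoring.** Whether the assay will work is now the main uncertainty, and the score addresses it.
4. **Avoid oligo positions used by failed assays.** Whatever obstructed the first design may still be present there, although the remainder of the contig is usually serviceable.
5. **Take the best site per gene and fill the array in score order.** Break ties by minor allele frequency in the sequenced breeders, because more balanced frequencies give more informative markers.
6. **Forecast the number of markers.** Multiply the number of assays by expected assay success and by the fraction expected to vary. The first array supplies a starting value for success, and the second fraction should be close to one for every contig history.
7. **Include sequenced breeders as controls.** Their known genotypes help to place clusters. If a site appears invariant among them, inspect the assay and sample identities.
8. **Record success and polymorphism rates with binomial confidence intervals.** These will provide the baseline for the next order.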